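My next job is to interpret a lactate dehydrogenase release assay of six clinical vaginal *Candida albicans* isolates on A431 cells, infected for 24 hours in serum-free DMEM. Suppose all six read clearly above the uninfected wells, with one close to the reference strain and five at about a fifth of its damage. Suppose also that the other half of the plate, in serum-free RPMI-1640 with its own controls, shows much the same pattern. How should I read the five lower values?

Most people would simply call those five weaker in this assay, and here I agree. I would hesitate if they sat at background with only DMEM tested, since vaginal isolates can filament poorly when shaken in that medium without serum, even as the reference forms hyphae. But these signals are clear, and the pattern holds in RPMI, so DMEM isn't concealing their damage. A fifth of the reference is ordinary on A431 cells. I'll keep DMEM and report one strong isolate and five weaker ones, without ordering the five.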